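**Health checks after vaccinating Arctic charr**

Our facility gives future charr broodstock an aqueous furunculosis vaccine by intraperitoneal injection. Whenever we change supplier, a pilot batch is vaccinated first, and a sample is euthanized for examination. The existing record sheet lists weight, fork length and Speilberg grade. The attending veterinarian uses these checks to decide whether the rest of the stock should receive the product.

1. Keep untreated and buffer-injected charr alongside the pilot batch, because needles can cause pigment and healthy fish can contain fibrin.
2. Examine fish early and late, such as weeks three and ten, because some reactions pass.
3. Write down swelling before dissection, then free fluid and vaccine residue separately. No lesion grade captures fluid, and its weight can resemble growth.
4. Most importantly, add separate columns for pigmentation and adhesions, each marked 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Speilberg ignores pigment until grades 5–6, whereas rainbow trout can form it without adhesions after aqueous vaccines. Spare the injection site when cutting, since spots usually lie in the fat below.
5. Fix this area, heart, liver, spleen and anterior kidney regardless of appearance. Request hematoxylin and eosin for tissue damage and martius scarlet blue for fibrin, which gross inspection can miss.
6. Give the veterinarian affected/examined counts by group and date. These precautions rest on limited trout evidence, so your controls must establish whether charr react similarly.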